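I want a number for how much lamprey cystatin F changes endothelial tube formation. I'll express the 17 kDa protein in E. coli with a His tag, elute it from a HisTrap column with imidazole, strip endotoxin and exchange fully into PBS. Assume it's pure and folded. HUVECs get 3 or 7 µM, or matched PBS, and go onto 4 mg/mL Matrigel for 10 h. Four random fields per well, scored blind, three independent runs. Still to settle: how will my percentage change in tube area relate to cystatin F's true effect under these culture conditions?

Your readout responds to how much of the image is occupied by cell cords, which at 10 hours depends mostly on cells attaching, elongating and pulling on the gel. Anything that alters those behaviours will register, so it is worth asking what differs between your wells besides cystatin F.

With endotoxin and imidazole removed and PBS matched, the main remaining passenger is the His tag. It could conceivably bind trace metals or cell-surface heparan sulphate and imitate inhibition. To matter, though, a short, mostly uncharged peptide would have to disrupt network formation at 3 to 7 µM. It is a weak competitor for metals in medium containing amino acids and serum proteins, and a poor heparan sulphate ligand at neutral pH. I would expect its contribution to be much smaller than your variation between runs.

The measurement could also hide an effect if unorganised sheets or clumps were counted as tubes. Your 4 mg/mL Matrigel is on the soft side, but it should gel, and both groups share it. This would matter only if treated cells stayed in broad patches that your scoring included, which will be obvious in the images and is avoided by counting only cords. If cystatin F did nothing, you should see matching networks and differences scattered around zero, since nothing else in the sample is likely to shift them consistently.

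Your percentage change should therefore be a fair estimate of cystatin F's true effect on tube area at each dose under these conditions, with sampling noise but no substantial bias in either direction. Calculate it against each run's own PBS control, then average the three runs. A measured 40% reduction would mean a true reduction of about 40%, within that uncertainty, and needs no correction for the tag.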